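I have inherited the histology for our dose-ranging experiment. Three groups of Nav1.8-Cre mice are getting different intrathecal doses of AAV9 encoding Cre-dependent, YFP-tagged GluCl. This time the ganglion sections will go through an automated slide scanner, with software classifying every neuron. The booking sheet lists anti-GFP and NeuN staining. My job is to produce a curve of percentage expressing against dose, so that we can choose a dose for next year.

A quick curve from those slides could understate coverage and push us towards more virus than we need. Even with antibody, neurons making a little tagged channel may look like background, and the scanner cannot separate overlapping intensities. My curve would partly reflect where I put the cutoff.

I will therefore give the software RNAscope images of the tag's mRNA, using an eGFP probe and keeping the neuronal costain. Each run needs a positive-control probe for RNA quality and a negative-control probe on matching sections. With exposure locked, I will set the classifier at the mean of negative-probe neurons plus two standard deviations, then calculate positives over total for at least 300 neurons per mouse.

I must also request Cre-negative littermates injected at each dose, since only tissue that received virus can show leak. The axis will say "mRNA-positive neurons", because I am not measuring working channels.

The antibody concern rests on limited, qualitative experience, and our highest dose might stain adequately. I can check by running both methods on neighbouring sections.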